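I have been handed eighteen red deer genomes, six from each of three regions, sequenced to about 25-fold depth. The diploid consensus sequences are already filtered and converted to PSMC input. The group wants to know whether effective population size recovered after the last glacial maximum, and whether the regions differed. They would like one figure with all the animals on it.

The question concerns the young end of the curves, where PSMC can inflate one interval into an apparent boom and crash. My instinct is to split the first interval for every deer. But splitting can create a false peak as well as remove one, and animals of one species can respond differently. I need to choose deer by deer.

First, I will run each genome three times, changing only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The unsplit run is essential, because both split runs could share a peak caused by splitting.

Next, I will overlay each animal's curves and look for one recent interval towering over its neighbors. If it vanishes under any pattern, it is probably an artifact.

Then I will divide each recent interval's size by that of its higher neighbor and keep the pattern whose worst ratio is smallest. There is no validated cutoff. If all three look clean, I will keep the unsplit run. Broad rises will not count against a pattern, and the group's hope for a recovery gets no vote.

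After that, I will check that older history agrees across patterns and that deer from one region resemble each other, then bootstrap each under its chosen pattern. An isolated spike present in all three runs leaves that period unresolved. Only surviving features that span several intervals deserve a biological explanation.

The figure will show the selected curves, with my rule and each deer's pattern stated and the alternatives in a supplement. Any recent regional difference must also appear under a shared pattern.

Support for this approach comes from one species, and the smoothest curve need not be true, so I will cross-check with SMC++. I must also warn the group that no pattern makes roughly the last thousand generations reliable.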